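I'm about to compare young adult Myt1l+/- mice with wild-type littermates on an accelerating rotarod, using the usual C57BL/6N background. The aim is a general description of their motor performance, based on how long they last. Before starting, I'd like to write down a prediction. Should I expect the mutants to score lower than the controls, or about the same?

Time on the rod has two parts, divided by the moment a mouse first hangs on for an entire revolution. My prediction depends on which parts I count. Up to that moment, I expect no detectable genotype difference. Counting all the way to the fall, I expect the mutants to come off sooner, having ridden fewer revolutions, with a clearer gap on day two.

The same animals could thus look normal if I stopped at the first revolution, or be labeled uncoordinated without justification if I saw only their falls.

I need both readings from each trial. I'll mark the first revolution, carry on until the mouse drops or reaches 300 seconds, and tally its turns. A mouse with no turns gets a flag and its finishing time in both columns. Before writing that the early part is spared, I'll make sure its confidence interval leaves out any meaningful deficit.

Reduced ability or motivation to stay on is the probable explanation, though timing can't establish it. I'll predict a late gap and schedule weighing, grip testing and beam walking to investigate it.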